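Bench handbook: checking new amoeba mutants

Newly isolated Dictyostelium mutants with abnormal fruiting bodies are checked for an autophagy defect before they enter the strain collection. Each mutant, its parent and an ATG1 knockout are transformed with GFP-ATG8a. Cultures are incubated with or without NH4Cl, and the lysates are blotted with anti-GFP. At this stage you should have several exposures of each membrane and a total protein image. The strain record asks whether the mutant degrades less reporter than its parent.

Score free GFP in the usual way. A different product band needs considering when a reporter carries RFP and GFP in tandem, because the pair can survive as one fragment of about 54 kDa. These strains carry GFP as their only fluorophore, so no such pair can form.

1. Confirm that the cultures being compared received the same NH4Cl dose for the same time. The treatment slows lysosomal digestion, so unequal exposure changes how much product survives.

2. Choose an exposure in which the bands of interest are unsaturated, and inspect the total protein image. A clipped full-length band inflates the apparent cleavage, and patchy transfer can distort either signal.

3. Locate intact GFP-ATG8a a little above 40 kDa and free GFP near 27 kDa, allowing for the linker in your plasmid. GFP resists digestion better than its fusion partner, which is why it remains as the product.

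4. Compare the parent with the ATG1 knockout. Free GFP should be clearly weaker in the knockout, showing that the band reflects autophagy. If the two are similar, check for breakdown during lysis before continuing.

5. Measure both bands in each lane and subtract local background. Uncorrected background has the greatest effect on the faint bands expected from defective strains.

6. Calculate fraction cleaved = free GFP / (free GFP + GFP-ATG8a). Using two signals from one lane helps to allow for differences in loading and reporter expression.

7. Compare the treated mutant with the treated parent across independent cultures, and use the untreated lanes to see what NH4Cl changed. A consistently lower fraction supports an autophagy defect, even if some free GFP remains.

8. Enter the fractions and treatment conditions in the strain record. The conditions matter because this index compares cultures handled alike and does not measure an absolute rate.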